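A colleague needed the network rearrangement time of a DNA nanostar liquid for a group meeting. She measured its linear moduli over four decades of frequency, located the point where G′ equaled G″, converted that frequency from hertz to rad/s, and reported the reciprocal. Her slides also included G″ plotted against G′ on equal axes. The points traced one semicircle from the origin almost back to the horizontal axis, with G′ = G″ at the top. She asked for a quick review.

Check first whether a second, faster relaxation carries an appreciable share of the viscosity, because that decides whether the reciprocal can be trusted. If its viscosity is more than around one quarter of the slow relaxation's, the moduli can intersect just once and still yield a time close to that of conformational motion. The network time would then be badly underestimated, and the remedy would be to fit both moduli with two Maxwell components and quote the longer time.

Her plot of G″ against G′ settles the matter. A lone Maxwell component produces a semicircle whose summit is the point of equal moduli. A substantial fast component would add another arc, distort the first, or lift the high-frequency end away from the axis. Her nearly complete semicircle shows none of these features.

For a liquid with one mode, τ = 1/(2πf) is exact, where f is the crossing frequency in hertz. She has already handled the units correctly, so the value can be presented as calculated, with no further fitting.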